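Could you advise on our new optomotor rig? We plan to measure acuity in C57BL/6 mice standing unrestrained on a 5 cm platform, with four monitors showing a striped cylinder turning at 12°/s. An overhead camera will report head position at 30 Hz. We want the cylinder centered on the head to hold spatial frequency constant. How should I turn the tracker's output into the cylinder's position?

Your animal will be able to see the correction that its own movement causes. Whenever a subject can react to being followed, each reaction demands another correction, and the two can keep each other going.

Here, moving the cylinder expands the stripes on one side. Done quickly, this can agitate a mouse, probably because it resembles an approaching object. The mouse jerks, the cylinder follows, and it jerks again, which can disrupt tracking and could make acuity look worse than it is.

So make the recentering slow on purpose, however clean your tracking. Start by setting the center to the mean of the last 20 head positions, about 0.7 seconds. Keep stripe rotation and the scored head angles out of this filter. Then log head and center with live mice, and look for jerks that follow shifts and trigger more. Lengthen the window until those bouts disappear, and use that setting for every group.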